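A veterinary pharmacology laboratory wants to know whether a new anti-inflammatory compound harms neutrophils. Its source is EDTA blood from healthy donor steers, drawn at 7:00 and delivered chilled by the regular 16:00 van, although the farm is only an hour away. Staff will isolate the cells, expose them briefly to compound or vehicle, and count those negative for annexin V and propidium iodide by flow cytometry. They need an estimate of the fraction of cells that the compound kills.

The natural first move is to divide treated viability by vehicle viability and trust refrigeration. But treated viability equals starting viability times assay survival, and the ratio describes fresh cells only if storage leaves the survivors unchanged. After nine hours, expect roughly a quarter or more to be dying already, with the rest possibly altered. ACD would not prevent that. Starting viability stays near 90% for about three hours, so require bleeding + packing + travel + handover + margin ≤ 180 minutes. Book a morning courier and begin isolation by 10:00. Evidence for this limit is sparse, so check it against immediately processed tubes.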